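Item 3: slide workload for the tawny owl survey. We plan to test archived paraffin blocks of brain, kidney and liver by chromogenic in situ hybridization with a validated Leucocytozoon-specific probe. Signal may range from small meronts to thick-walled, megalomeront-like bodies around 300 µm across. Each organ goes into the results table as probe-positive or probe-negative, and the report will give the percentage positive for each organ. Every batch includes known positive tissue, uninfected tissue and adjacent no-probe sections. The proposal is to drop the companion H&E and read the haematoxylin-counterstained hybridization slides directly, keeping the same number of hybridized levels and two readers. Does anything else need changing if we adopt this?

The chromogen marks places where the probe has bound Leucocytozoon nucleic acid, and the table will record whether each organ shows such signal. Those are very nearly the same thing. Getting from one to the other requires that the assay worked, that the colour is specific and that the readers saw it, so I need to know whether H&E supports any of those steps.

Known positive tissue shows that each batch worked, while uninfected tissue reveals nonspecific binding. Pigment in liver or kidney could mimic a deposit, but the adjacent no-probe section tests that more directly than H&E would. Small meronts are generally easier to find by their signal than by routine staining, and haematoxylin gives enough architecture to place them in the tissue. The hybridized levels and two readers are unchanged, so the opportunity to find signal stays the same.

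The large bodies give me more pause. A thick-walled or degenerating structure might hybridize weakly, and H&E would show its wall and contents better. But something 300 µm across should remain conspicuous with haematoxylin alone. More importantly, if it has no signal, seeing it on H&E would not make the organ probe-positive, because appearance cannot establish probe binding. If it does have signal, the hybridization slide already supplies the answer.

Archival blocks may also have lost some target through fixation or storage. That limits how far probe positivity can be read as true infection prevalence, but it applies equally with the companion slide, which cannot show whether nucleic acid survived. H&E would earn its place if the survey were grading inflammation, describing parasite stages or attributing disease, and none of those appears in the planned table. The blocks also remain available if such questions arise later.

I find no step in the reported percentages that depends on the extra stain. I would drop the companion H&E and read the counterstained hybridization slides as proposed, with nothing else changed.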